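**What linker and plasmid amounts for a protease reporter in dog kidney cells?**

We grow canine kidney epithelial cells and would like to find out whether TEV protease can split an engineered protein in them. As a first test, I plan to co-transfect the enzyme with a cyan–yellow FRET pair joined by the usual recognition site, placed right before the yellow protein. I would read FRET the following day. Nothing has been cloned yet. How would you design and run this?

Put FLAG directly after the site's P1′ glycine, the residue just past the cut, and leave that glycine unchanged.

In human HeLa cells, Cerulean–Venus reporters with the plain site just before the acceptor are only partly cut overnight. More than half the FRET remains even at a high protease dose, and acceptor is lost relative to donor. Replacing glycine with methionine nearly abolishes cleavage. Glycine followed by FLAG gives nearly complete cutting with much less protease plasmid and preserves the acceptor. For canine cells, take that design as your starting point, assuming neither full cleavage nor failure. With the plain site, you could mistake a poor substrate for an enzyme that doesn't work in your cells.

1. Build the reporter with Cerulean, the site, FLAG and Venus, in that order. The tag stays on the released Venus. Use FLAG itself, since other charged spacers are untested.
2. Choose human codon-optimized, C-terminally truncated TEV protease with the S219V, T17S, N68D and I77V substitutions.
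3. In a 12-well plate, transfect about 500,000 cells per well with 100 ng of reporter and either 0, 100 or 850 ng of protease plasmid. The first well defines uncut FRET, and the other two show whether more enzyme helps.
4. Culture overnight at 37°C in 5% CO2. Replate onto collagen-coated glass two hours before imaging.
5. Use calibrated three-cube imaging to obtain FRET efficiency and donor-to-acceptor ratio for each cell. A blot for uncut protein is another way to compare the doses.

Successful cutting appears as FRET near zero, little scatter between cells and a ratio near one. If much remains uncut at 850 ng, the next thing to try is a different flanking sequence or site position. Otherwise, adopt the lower of the two protease doses that brings FRET close to zero.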